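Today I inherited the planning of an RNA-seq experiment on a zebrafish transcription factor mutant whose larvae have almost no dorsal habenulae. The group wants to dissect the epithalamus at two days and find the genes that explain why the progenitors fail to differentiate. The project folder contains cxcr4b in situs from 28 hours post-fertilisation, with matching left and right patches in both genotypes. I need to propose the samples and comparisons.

The whole design assumes that the progenitors exist, and my only evidence comes from 28 hours. At that age cxcr4b mostly picks out pineal projection neurons, with at best a few habenular cells on the left. I could be looking at an intact pineal with nothing forming beside it. Sequencing would then list the genes of a missing tissue, and we would misread them as a blocked differentiation programme.

So I need two collections first, raised at 28.5°C and matched by stage. At roughly 36 hours I will image fluorescent cxcr4b with HuC/D and a nuclear dye, trace the pineal by its anatomy, and assess the habenula on each side. I want practically all siblings positive, plus retinal signal in the mutants, before I believe a blank. At 48 hours I will check habenular brn3a, using the tectum only as a staining control.

If cxcr4b is normal and brn3a falls, the differentiation design is reasonable. If both are gone, I will propose earlier sampling, with extra stages and a cell death assay before anyone claims failed specification.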